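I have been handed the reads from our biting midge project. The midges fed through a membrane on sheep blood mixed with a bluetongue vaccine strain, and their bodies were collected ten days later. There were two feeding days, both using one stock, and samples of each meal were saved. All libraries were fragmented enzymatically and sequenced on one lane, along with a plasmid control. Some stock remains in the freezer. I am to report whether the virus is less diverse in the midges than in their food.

What I need most is a comparison of all twelve substitution types between the meals and the midges, before I accept either meal as the baseline. Blood may oxidize guanine in viral RNA, which then pairs with adenine during copying. The result is a scatter of rare G>U calls (G>T in reads) that can inflate a batch's nucleotide diversity severalfold. I would mistake their absence in midges for lost diversity.

The shared lane and enzymatic fragmentation cannot prevent damage that came earlier. Once in cDNA, it can pass quality, mate-overlap and strand-bias filters, and replicates from one batch can all share it.

I will call each sample separately at matched depth, keeping rare calls. The plasmid gives me a background error estimate, although it never touched blood. For each type X>Y, in genome orientation, I will count variants and divide the Y bases at consensus X sites by the total depth at those sites. G>U stays separate from C>A. Then I will plot calls along each segment, colored by type. Scattered G>U enriched only in meals suggests damage, whereas an excess in every library points to something shared, such as library preparation.

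If one meal is affected, I will use the other or sequence the frozen stock. Failing that, I will exclude G>U within the affected frequency range from meals and midges alike, flagging those calls as uncertain. A blanket 2% cutoff could discard most real input variants.

Finally, I will calculate per-site diversity as 1 − Σp², where p is each allele's frequency, with and without G>U in every sample, and redo any metrics based on raw counts. Do the meals now agree better, and do the midges still differ from them?

The evidence for this artifact is limited and comes from mosquito work, with oxidation only inferred. If my spectra are comparable, I will skip the correction.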